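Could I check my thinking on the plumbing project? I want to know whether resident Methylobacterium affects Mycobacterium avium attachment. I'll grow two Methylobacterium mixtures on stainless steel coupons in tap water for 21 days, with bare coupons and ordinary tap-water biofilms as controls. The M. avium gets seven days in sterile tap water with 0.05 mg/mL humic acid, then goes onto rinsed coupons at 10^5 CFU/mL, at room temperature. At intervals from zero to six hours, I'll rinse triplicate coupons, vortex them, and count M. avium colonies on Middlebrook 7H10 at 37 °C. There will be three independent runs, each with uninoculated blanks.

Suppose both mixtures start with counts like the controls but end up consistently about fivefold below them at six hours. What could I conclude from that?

You could conclude that established biofilms of either Methylobacterium mixture reduce M. avium attachment to stainless steel, by about 80% at six hours under your conditions.

The controls do most of the work here. Being below bare steel tells you that the colonised surface picks up fewer cells, and being below the tap-water biofilm tells you that not just any resident community will do. The similar starting counts suggest comparable inocula and carryover through the rinse, with the gap opening as cells accumulate. Clean blanks would confirm that the colonies come from what you added.

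I do pause over the fact that plates only count cells that grow. Could M. avium be attaching normally and then dying? The biofilm would have to kill, or make unculturable, about four in every five attached cells within six hours, and many of those would have been on the surface for much less time than that. This is a slow-growing organism with a thick, waxy envelope, which tolerates chlorine and survives for months in water, and yours will have had a week to adjust to low nutrients. Against it you have Methylobacterium living on tap water at room temperature, on coupons just rinsed of most soluble products that might have built up. Killing that fast would be remarkable, and nothing in your setup points to it, so I'm comfortable reading the difference as attachment.

For the write-up, plot CFU per square centimetre against time, and compare log counts between surfaces with run as a blocking factor, so that the coupons within a run aren't treated as independent experiments. Give the six-hour ratio against each control with its confidence interval. Fivefold is about 0.7 log, and seeing it with both mixtures in all three runs would be a convincing effect.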